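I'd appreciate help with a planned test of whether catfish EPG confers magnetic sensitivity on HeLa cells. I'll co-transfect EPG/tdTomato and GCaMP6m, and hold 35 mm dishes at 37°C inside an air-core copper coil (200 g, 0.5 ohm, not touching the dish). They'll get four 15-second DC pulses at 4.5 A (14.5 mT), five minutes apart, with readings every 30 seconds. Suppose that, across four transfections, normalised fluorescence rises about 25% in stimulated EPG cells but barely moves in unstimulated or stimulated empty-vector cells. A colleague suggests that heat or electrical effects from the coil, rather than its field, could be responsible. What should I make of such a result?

Your colleague's heating suggestion deserves a calculation. The coil dissipates about 10 W, or 150 J per pulse. For 200 g of copper, that means roughly 2°C per pulse, and at most 8°C over the series if it never cooled. It does cool between pulses, and the heat must cross an air gap into a dish held at 37°C, so I'd roughly expect the medium to drift by a degree or less. Any direct effect on GCaMP, the medium's pH or ordinary HeLa calcium handling would also appear in the stimulated empty-vector cells. To explain your result, EPG would have to make cells sharply sensitive to that small drift, which is possible but unlikely.

Electrical effects are weaker still. The coil doesn't touch the medium, and steady DC induces nothing. Assuming switching takes about a millisecond, the induced field at the dish's edge is roughly 0.1 V/m, which puts only microvolts across a cell, and only briefly. That is far below the millivolts needed to gate channels. With no iron core or contact, there is also little to shake the dish.

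I also considered whether the transfection reagent, tdTomato expression or repeated illumination might stress the EPG cells and raise their calcium, or add to the green signal. Those would act whether or not the coil was on, so your flat unstimulated EPG dishes argue against them. The empty-vector dishes, meanwhile, share the plastic, medium, indicator and coil exposure.

I'd take the result as good evidence of an EPG-dependent calcium response to stimulation, with the magnetic field the likeliest cause. It wouldn't establish that EPG itself is the sensor, and 30-second sampling says little about onset. To close the small remaining thermal loophole, log the temperature in a spare dish and run a counter-wound sham coil at the same current, which supplies the heat without the field. I'd expect the response to disappear in that sham.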